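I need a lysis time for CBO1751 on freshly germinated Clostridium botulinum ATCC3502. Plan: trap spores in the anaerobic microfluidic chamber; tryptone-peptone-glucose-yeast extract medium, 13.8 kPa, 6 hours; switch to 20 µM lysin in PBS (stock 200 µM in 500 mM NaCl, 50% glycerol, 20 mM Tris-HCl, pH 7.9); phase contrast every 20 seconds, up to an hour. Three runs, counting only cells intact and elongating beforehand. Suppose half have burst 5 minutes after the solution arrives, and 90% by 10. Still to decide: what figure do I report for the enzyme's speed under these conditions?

I first want to know what reaches the cells besides enzyme. A tenfold dilution of the stock brings 5% glycerol, 50 mM extra NaCl and 2 mM Tris into the PBS, just as nutrients disappear. Could that burst young cells by itself? The glycerol adds roughly 0.7 osmolar, but an upward shift draws water out and lowers turgor, and glycerol then equilibrates across the membrane. The dangerous step would be washing it out, which this plan doesn't do. The salt is modest, and that little Tris should do nothing to a Gram-positive wall. These additions may alter the enzyme's rate, but they are part of the stated conditions.

Next I wonder about starvation, along with any oxygen dissolved in the PBS. Either can stop a clostridium growing, and de-energised cells can succumb to their own autolysins. To distort this result, though, autolysis would have to destroy a sizeable share of healthy, elongating cells within ten minutes. I would expect it to take tens of minutes to hours, whereas 20 µM lysin is a heavy dose acting on exposed peptidoglycan. The flow is an unlikely culprit too, since the cells have already tolerated the chamber for six hours. A run with storage buffer diluted tenfold in reduced PBS would document the background, which I expect to be small.

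Finally, I consider whether tubing and chamber surfaces could soak up enzyme and delay its action. At roughly half a milligram per millilitre, continually replenished, they should saturate quickly. The clock starts at arrival, and 20-second frames easily resolve five minutes.

I would report a median lysis time of about 5 minutes, with 90% lysed by 10 minutes, for newly germinated, elongating ATCC3502 cells exposed to 20 µM CBO1751. I would give the range across the three runs and specify PBS with 5% glycerol, 50 mM added NaCl and 2 mM Tris, along with the temperature.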